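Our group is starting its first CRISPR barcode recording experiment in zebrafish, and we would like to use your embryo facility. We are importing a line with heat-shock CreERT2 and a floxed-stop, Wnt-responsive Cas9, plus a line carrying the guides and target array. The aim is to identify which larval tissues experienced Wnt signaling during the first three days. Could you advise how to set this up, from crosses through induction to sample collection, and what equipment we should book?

For a record of all three days, I would inject Cre mRNA at the one-cell stage, since induced excision is mosaic and misses the earliest signaling. Use CreERT2 when you want a later start.

1. Clear quarantine and approvals, then allow about three months to raise imported embryos.
2. Cross the lines in six to ten pairs, preferably using Cre males to avoid maternal deposition. Select embryos by their markers.
3. Inject about 25 pg of Cre mRNA. For induction, use many short shocks, since each probably recombines few cells. Heat at 37°C for 35 minutes at 8 hpf, then leave in 10 µM 4-hydroxytamoxifen (4-OHT) overnight at 28.5°C in darkness. At 24 hpf, place embryos singly in PCR tubes with 100 µl of drug. Run 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, lid heating off, refreshing drug after cycle four. Finish with four hours in dishes of drug, then wash.
4. Include untreated, heat-only, drug-only and Cas9-negative siblings, plus a Wnt inhibitor control such as IWR-1 throughout.
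5. Collect at 72 hpf, because recording continues after washout. Pilot with junction PCR for excision and amplicon sequencing on ten larvae per group, checking editing and survival against single-shock siblings. Keep short amplicons, since cycling favors large deletions.
6. Identify tissues by dissection, sorting or, if the array is transcribed, single-cell RNA sequencing. Unedited tissue may simply have escaped excision, so check that too.

Book breeding tanks, an injection rig, a fluorescence stereoscope, a circulating water bath, an incubator and a thermocycler for about 19 hours, adding the sorter once the pilot works. Arrange 4-OHT waste disposal before your first session.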